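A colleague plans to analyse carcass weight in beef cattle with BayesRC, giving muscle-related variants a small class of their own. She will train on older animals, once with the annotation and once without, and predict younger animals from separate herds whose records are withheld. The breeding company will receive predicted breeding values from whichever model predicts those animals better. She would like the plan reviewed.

A small annotated class beside a large remainder calls for care when the fitted counts are used to say where causal variants lie. In cattle simulations, BayesRC can place hundreds or thousands of tiny effects in the remainder although nothing there is causal. A claim about how much the muscle annotation captures would therefore need calibrating against simulated traits.

This plan delivers breeding values, and it chooses between models by their performance in independent animals. That test does not depend on the counts being correct. Any help or harm from effects assigned to the wrong class is already included in the measured accuracy. Indeed, a perfect annotation improves prediction of simulated cattle traits even when the split of effects is badly wrong.

The comparison is thus the right one, and simulations to calibrate the counts would not alter the choice. She should go ahead as written, score both models on the same withheld animals, and supply predictions from the more accurate one.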